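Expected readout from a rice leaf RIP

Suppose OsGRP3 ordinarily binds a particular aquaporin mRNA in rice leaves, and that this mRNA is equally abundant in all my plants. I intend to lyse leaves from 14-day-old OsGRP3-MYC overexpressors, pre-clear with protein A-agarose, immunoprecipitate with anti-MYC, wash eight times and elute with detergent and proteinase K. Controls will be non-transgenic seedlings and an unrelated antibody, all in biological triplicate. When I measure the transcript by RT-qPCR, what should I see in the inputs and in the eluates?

The inputs sample the lysate before any selection. Because the aquaporin mRNA is equally abundant in all your plants, equal amounts of input should give about the same Ct.

The eluates reflect what the antibody captures. In the overexpressor, anti-MYC brings down OsGRP3-MYC with its bound RNA, which detergent and proteinase K then release. Non-transgenic plants contain native OsGRP3 bound to the same transcript, but have no tag to capture. The unrelated antibody likewise cannot select the complex. Both controls should recover only RNA that sticks nonspecifically, and pre-clearing and eight washes will keep that low.

Could the tag stop OsGRP3 from binding its usual target? It would have to block the RNA-binding surface or disrupt folding. MYC is a short, flexible epitope, and the RNA recognition motif folds as an independent domain, so a terminal fusion is unlikely to do either. Nothing here suggests an impaired protein, and a modest change in affinity would alter the size of the enrichment without removing it.

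Express each eluate as a percentage of its own input, correcting for the fraction of lysate saved, and compare these values across the three biological replicates. The exact enrichment depends on occupancy and recovery, but for scale, a signal appearing 3.3 cycles earlier represents roughly tenfold more RNA with efficient amplification.

You should see similar aquaporin mRNA levels in all inputs, clear enrichment (a lower Ct and higher percentage of input) in the anti-MYC eluates from OsGRP3-MYC plants, and low or undetectable signal in both sets of control eluates.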